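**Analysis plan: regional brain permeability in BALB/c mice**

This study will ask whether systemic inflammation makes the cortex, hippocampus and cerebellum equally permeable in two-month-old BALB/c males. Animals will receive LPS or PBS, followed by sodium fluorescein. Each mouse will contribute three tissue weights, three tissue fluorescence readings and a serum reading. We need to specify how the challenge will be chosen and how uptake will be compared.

The conventional starting point is one LPS injection, increased if the signal is weak. In C57BL/6 mice, however, an evening dose of 3 mg/kg may give too little leak, while 5 mg/kg can kill. In young C57BL/6J males, 2 mg/kg on two consecutive evenings produces leak in all three regions, with few deaths on the limited evidence available. Because results differ between laboratories and our strain is different, we will compare schedules before considering escalation.

1. We will house mice on a 12-hour light/dark cycle and prepare O55:B5 LPS at 0.5 mg/mL in PBS, thawing stocks no more than twice.
2. Under approved humane endpoints, a small pilot will assign mice to one 4 mg/kg injection or two 2 mg/kg injections a day apart, matching the total dose. Each schedule will have its own PBS controls.
3. All doses will be given intraperitoneally under red light, one hour after lights-off, since morning dosing gives less leak in C57BL/6J mice. First-day weights will set both repeated doses.
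4. Twenty-four hours after its final dose, each mouse will receive 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, we will anesthetize it, collect serum, perfuse and dissect.
5. Regional uptake will be fluorescein per gram of tissue divided by fluorescein per microliter of serum. We will compare each schedule with its controls and report deaths and humane removals alongside uptake.

If the single injection gives survivable leak clearly above controls, the main study will use it. If neither schedule works, we will examine lighting, LPS potency and the assay before altering the dose. If only the repeated schedule works, the regional comparison will use 2 mg/kg on two consecutive evenings.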